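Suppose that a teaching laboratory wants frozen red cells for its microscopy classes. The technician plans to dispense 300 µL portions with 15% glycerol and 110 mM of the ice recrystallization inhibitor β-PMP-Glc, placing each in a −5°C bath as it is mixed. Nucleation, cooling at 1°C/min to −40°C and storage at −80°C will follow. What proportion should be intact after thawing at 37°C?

Begin with the interval between adding the protectant and cooling, which here is nil. An agent chosen for its effect on ice may also affect cells, and whether it helps overall can depend on how they were exposed beforehand. Incomplete exposure need not give a fraction of the benefit. It may do harm, possibly because material left outside the cells adds osmotic stress, although the mechanism is unknown.

Each portion in this plan gets the full dose with no time at room temperature. A technician who counted on improved recovery would bank too few cells for the classes.

The size of the shortfall has to be known for the particular compound. Glycerol alone preserves about 30–40% of cells. With 110 mM β-PMP-Glc and immediate freezing, expect under 20%, and little better after a wait on ice. Given 5–10 minutes at room temperature, the same mixture preserves about half.

The technician should therefore mix at staggered intervals, hold each portion for ten minutes at room temperature, and only then move it to the bath. The concentration should stay at 110 mM, because half that dose can also be worse than adding none.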